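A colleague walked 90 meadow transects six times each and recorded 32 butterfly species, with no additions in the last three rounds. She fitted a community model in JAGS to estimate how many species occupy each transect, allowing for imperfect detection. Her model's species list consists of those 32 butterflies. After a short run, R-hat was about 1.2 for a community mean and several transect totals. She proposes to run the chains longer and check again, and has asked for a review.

Her plan is sound. Thorough surveys can cause stubbornly high R-hat when total richness is estimated by data augmentation in JAGS with a Beta(0.001, 1) inclusion prior, because the indicators for unseen species mix very slowly when almost none were missed. Her list is fixed at 32, so the model has no such indicators to get stuck. This is an ordinary convergence check after a short run. She should extend the chains, inspect the traces, and report the transect totals once R-hat and effective sample sizes are satisfactory.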